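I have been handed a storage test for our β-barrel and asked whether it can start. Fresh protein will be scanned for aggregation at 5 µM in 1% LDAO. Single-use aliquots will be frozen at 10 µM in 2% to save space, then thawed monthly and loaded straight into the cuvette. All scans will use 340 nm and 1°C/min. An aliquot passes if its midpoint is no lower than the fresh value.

Repeated thawing is the familiar hazard, but each tube will be used only once. I am less comfortable that the benchmark and the test samples agree only in their proportions. When a harmful component and a helpful one are doubled together, either may dominate, leaving a built-in offset in every comparison.

My instinct says that doubled protein makes this a stricter test. For a barrel in LDAO, though, doubled detergent can more than compensate, probably by keeping partly unfolded chains away from each other. The frozen aliquots would start with a higher midpoint, and could deteriorate somewhat while still passing.

So the plan is not ready, because the common ratio does not give me a common baseline. I will first take fresh protein through a fivefold protein range at 1% LDAO, and through 0.5% to 4% LDAO at constant ratio, checking folding and oligomers as I go. The first series alone could point me the wrong way, while the second should reveal the offset. If 10 µM in 2% is well folded and gives a complete transition, I will measure the fresh benchmark on that very stock before freezing it, at the same 1°C/min.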